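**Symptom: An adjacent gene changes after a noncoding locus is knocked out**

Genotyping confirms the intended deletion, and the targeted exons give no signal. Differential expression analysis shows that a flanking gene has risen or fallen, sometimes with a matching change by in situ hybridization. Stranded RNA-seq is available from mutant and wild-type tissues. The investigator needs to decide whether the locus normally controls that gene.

**Possible cause:** Reads are assigned to a gene wherever their transcript began. When a deletion takes away termination signals and spares a promoter, a longer RNA can invade the next gene. On that gene's strand it adds signal, and on the other strand it may reduce expression. Unannotated antisense promoters put divergent genes at risk too. Count tables conceal all of this.

**Main check:**

1. Choose a tissue that expresses the locus. Draw plus- and minus-strand coverage from uniquely mapped reads for each genotype, spanning both flanking genes. Make low intergenic coverage visible.
2. Establish wild-type transcript boundaries from the reads. Watch for early starts and short antisense RNAs, with CpG islands as hints. List transcripts whose promoters remain but whose ends are deleted.
3. Track these beyond the deletion in the mutant. Suspect any that stay above background all the way to a neighbor.

**Confirmation:**

4. Tally each strand in two intervals common to both alleles: promoter to first breakpoint, and second breakpoint to neighbor. Test for genotype differences. Calculate abundance as reads ÷ interval kilobases ÷ millions of mapped reads, and ask whether it could account for any increase in the gene.
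5. Seek transcripts linking the deletion junction to the neighbor in a de novo assembly. Validate them with long reads or strand-specific RT-PCR. More RNA need not mean more protein.
6. Inspect a tissue where the locus is inactive. Readthrough should follow promoter activity, so changes there may instead involve DNA elements, dissection, staging, or linked variants.

**Resolution:** When an extension is present, attribute the change to the allele and withhold conclusions about normal regulation. Test its contribution by restoring termination. When sufficient coverage shows no extension, move on to distinguishing RNA function from transcription and DNA effects.

**Limits:** Evidence for this artifact is narrow, and its causal contribution, frequency, and usual size are unsettled. Assess each allele directly.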